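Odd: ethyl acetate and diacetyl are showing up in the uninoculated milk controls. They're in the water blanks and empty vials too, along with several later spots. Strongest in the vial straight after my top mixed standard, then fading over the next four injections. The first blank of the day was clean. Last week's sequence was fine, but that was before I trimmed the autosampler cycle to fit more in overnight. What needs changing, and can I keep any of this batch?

This is carryover from the top standard, most likely because the shorter cycle cut the syringe flush. Restore last week's cycle, including the full GC run time. Run standards from low to high, follow the highest with two blanks, and dilute it if it exceeds the range you need.

Before restarting, flush the heated syringe and run the instrument's cleaning cycle. Then inject the top standard and three empty vials. If spots persist, repeat the standard followed by a run with no injection. A clean run points to the syringe, which needs longer flushing or replacing. Spots at their usual positions suggest the inlet or lines, while broad, displaced spots suggest late elution needing a longer run.

You can probably keep everything before the top standard, plus later runs bracketed by clean blanks. Rerun at least the five injections after each top standard, and any following a very strong sample, using fresh aliquots. Don't subtract a blank, because the carryover changes with each injection. If you can't rerun, mark the affected compounds as missing and treat other peaks in those runs cautiously, since they compete for charge.

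Repeat the milk controls after a clean blank too, as milk can contain real traces of both compounds.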